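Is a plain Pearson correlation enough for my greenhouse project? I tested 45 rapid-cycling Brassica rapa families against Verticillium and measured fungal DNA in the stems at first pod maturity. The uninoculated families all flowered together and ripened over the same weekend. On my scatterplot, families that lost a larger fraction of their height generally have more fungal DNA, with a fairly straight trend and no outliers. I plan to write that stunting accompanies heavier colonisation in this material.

Yes, that reading is sound. You would need more if the families ranged from early to late, since development time can be tied to both height loss and fungal spread, even making the healthiest-looking families the most colonised. Yours flowered and ripened together, so that route is effectively closed. Calculate Pearson's r on family means, resample whole families for a confidence interval, and show the scatterplot. If the interval excludes zero, keep your sentence, describing it as an association for this isolate under your greenhouse conditions.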